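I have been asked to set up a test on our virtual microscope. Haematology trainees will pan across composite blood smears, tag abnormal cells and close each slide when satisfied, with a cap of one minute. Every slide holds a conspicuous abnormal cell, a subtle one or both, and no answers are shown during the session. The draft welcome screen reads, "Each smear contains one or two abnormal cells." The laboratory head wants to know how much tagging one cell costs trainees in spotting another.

What would I do after reading that screen? With nothing tagged, I would know a cell was still there and keep panning. With one tagged, I could reasonably leave. A subtle cell on its own therefore gets extra search that it never gets after a conspicuous one is found. Lone cells are my baseline, so the apparent cost would grow even if two-cell performance stayed the same. Panning and tagging leave that logic intact.

The welcome screen is the main repair. It will read, "A smear may contain zero, one or two abnormal cells. Tag any you see, then close it." I must remove the promise from the spoken briefing too, and make sure an untagged slide can be closed. Some normal smears will keep the statement honest.

From each two-cell smear I will make two copies, swapping one abnormal cell or the other for a normal cell, and place the three versions in different blocks.

For each trainee, the subsequent search miss estimate is P(conspicuous found alone) × P(subtle found alone) − P(both found together). The product is what independent detection would deliver.

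In a pilot, I will compare total viewing time for hits and misses on one-cell slides, entering timeouts as 60 seconds. Similar times would suggest that trainees are willing to leave with nothing. If misses crowd against the cap and normal cells attract tags, I will go back over the wording and controls.

My report will quote the screen and list one-cell and two-cell accuracy separately, so that any difference between cohorts can be traced to its component. A higher baseline alone would not show worse detection of second cells.

The evidence for this comes from limited laboratory work, so I cannot assume its size on a microscope. Even my revised wording sets an expectation.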